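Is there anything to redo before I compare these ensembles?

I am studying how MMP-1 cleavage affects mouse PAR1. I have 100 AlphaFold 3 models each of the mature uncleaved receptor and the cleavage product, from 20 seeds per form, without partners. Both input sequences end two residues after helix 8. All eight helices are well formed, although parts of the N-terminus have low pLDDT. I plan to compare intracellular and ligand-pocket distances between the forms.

Best answer: You can go ahead with the models you have. The usual reason to rerun a job like this is that the input includes a long, disordered C-terminal tail, which AlphaFold 3 can fold back into the effector cavity, biasing the helices toward opening. Your sequences stop two residues after helix 8, so there is no such tail to insert.

Take your two intracellular Cα distances, for example 3.50 to 6.36 and 5.58 to 8.47, and two across the ligand pocket. Make a two-dimensional histogram of each pair for each form, and add experimental active and inactive structures for reference. Compare the whole distributions, since the top-ranked model can hide considerable variation.

Keep the N-termini as they are, because they are the difference you are studying. Note when they enter the pocket, including in the uncleaved receptor.

A shift between the forms would suggest a conformational effect of cleavage. The proportions reflect the predictor and its training and are not equilibrium occupancies, so follow up with mutations or a conformational sensor.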